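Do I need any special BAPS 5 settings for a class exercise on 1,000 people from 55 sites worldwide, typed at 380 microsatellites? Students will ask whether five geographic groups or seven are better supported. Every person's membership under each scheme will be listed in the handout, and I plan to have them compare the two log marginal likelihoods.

No, your plan is fine. BAPS 5 does miss clusters in large, worldwide human microsatellite data when it searches for a partition of individuals under a modest maximum K. Your handout, however, specifies both partitions completely, so the program only has to score them. With no search involved, there is no need for a raised ceiling or a preliminary clustering of sites. Have the students evaluate both schemes using the same people, loci and model, and prefer the one with the higher log marginal likelihood.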